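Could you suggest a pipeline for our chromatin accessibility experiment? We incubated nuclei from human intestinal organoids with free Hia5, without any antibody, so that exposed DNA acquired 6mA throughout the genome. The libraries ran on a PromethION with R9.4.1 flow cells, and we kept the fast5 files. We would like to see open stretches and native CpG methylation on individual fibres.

Give each mark its own calling step. Free Hia5 puts 6mA beside CpGs just as tethered Hia5 does, so Megalodon's all-context model, although it reports both, would read CpGs poorly in your open stretches.

Basecall with Guppy's high-accuracy model and align with minimap2. Obtain CpG states from Nanopolish or nanoHiMe, whose hidden Markov models tolerate neighbouring 6mA. Keep calls with an absolute log-likelihood ratio of at least 1.5, where positive means methylated. Score accessibility with nanoHiMe's 6mA calls over approximately 50-bp windows, then merge on read identifier and coordinate.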